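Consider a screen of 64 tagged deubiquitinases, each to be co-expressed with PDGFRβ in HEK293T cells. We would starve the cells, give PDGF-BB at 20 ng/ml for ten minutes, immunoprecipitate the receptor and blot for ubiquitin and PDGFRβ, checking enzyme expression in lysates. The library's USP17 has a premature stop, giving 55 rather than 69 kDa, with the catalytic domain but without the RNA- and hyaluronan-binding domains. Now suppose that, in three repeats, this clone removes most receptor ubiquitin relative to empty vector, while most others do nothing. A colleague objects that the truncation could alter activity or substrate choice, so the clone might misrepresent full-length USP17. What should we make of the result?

Let's draw USP17 with its catalytic domain intact and its C-terminal binding regions cut off. Our colleague's objection has a reasonable basis, because regions outside a deubiquitinase's catalytic core can control its location, activity and partners. We need to ask which kind of change would overturn this particular result.

If truncation weakened the enzyme, we might have missed a hit, but we have a strong positive. For that to mislead us, the deletion would have to create an activity towards the receptor that the full protein essentially lacks, for instance by removing a strong autoinhibitory segment or releasing the enzyme from another compartment. That is possible, but the machinery that recognizes and cleaves ubiquitin is retained, and RNA and hyaluronan binding give us no particular reason to expect receptor exclusion. With both proteins overexpressed, modest differences in targeting are more likely to alter the size of the effect than abolish it.

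We might also wonder whether any abundant deubiquitinase would strip the receptor. Most of the other 63 do nothing under the same handling, which argues against a general overexpression effect, and the result holds in three repeats. That does not prove direct or exclusive recognition, but a screen need not establish either. As usual, we want a deubiquitinase inhibitor in the lysis buffer so that the loss reflects events in cells.

We should treat USP17 as a real hit and expect the full-length enzyme to reduce PDGFRβ ubiquitination too, although perhaps by a different amount. We report that the screening clone was truncated, then confirm with full-length USP17 beside a catalytically dead version at similar expression. Knockdown can subsequently tell us whether endogenous USP17 normally does this job. The truncation is a reason for that routine confirmation, but gives us little reason to discount the result.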